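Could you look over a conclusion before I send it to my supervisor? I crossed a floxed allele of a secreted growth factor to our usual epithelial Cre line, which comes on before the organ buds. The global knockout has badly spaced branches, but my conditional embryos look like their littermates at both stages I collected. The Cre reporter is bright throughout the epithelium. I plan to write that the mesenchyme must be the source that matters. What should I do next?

Hold that conclusion, because an early driver can miss a defect that a later one reveals. Your reporter shows recombination only at its own locus, and cells that keep the gene may supply their neighbors.

First, measure loss of the floxed exon in sorted epithelium during branching. If a fraction p of alleles is deleted, the null fraction of cells lies between max(0, 2p − 1) and p. If deletion is incomplete, consider flox/null embryos.

Next, repeat with an independent epithelial driver, even a later one, including Cre-only controls. Score branch angles and normalized spacing at several stages, concentrating on branches formed after each driver starts, and report the fraction of embryos affected. If the drivers disagree, compare their efficiencies and expression domains. A mesenchymal requirement would not exclude an epithelial one.

For now, write: "No branching defect was detected in this genotype at these stages. Because deletion may be incomplete, an epithelial requirement is not excluded." Experience with this problem varies between labs, so check whether it applies to your allele.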